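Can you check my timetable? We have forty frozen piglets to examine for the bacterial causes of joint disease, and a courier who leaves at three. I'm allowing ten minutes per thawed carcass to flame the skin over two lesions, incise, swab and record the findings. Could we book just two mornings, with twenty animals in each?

Your timing assumes that seconds of treatment will make a rough surface safe to sample through. Rapid treatments tend to miss sheltered organisms, which then accompany the instrument inside. On these carcasses, hair and folds probably protect enough bacteria to explain why most flame-only cultures are mixed. You could finish on schedule and have used up all forty piglets on plates that hide the pathogens.

Budget for more work per animal. Each cleaned site needs 70% alcohol, time for it to evaporate, and the bottle and wipes put aside before 2–4 seconds of flaming. This appears to halve mixed growth, though that estimate is tentative. With so much left over, you also need a third joint, a normal-looking opposite one, swabbed first as a control. Time that full routine on a small opening batch, check its mixed-culture rate, and then book the rest.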